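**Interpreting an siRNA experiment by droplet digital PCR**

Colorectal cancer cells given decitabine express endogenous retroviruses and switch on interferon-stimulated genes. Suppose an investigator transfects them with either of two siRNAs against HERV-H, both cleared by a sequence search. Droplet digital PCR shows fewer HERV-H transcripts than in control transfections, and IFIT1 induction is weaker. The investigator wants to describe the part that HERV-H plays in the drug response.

Before assigning the effect to HERV-H, count transcripts from other retroviral families, including ones that bear no resemblance to the siRNAs. Retroviral double-stranded RNA stimulates interferon and NF-κB signaling, which can in turn activate retroviral promoters. Removing one source could therefore lower many. A sequence search cannot foresee this, and a second siRNA would set off the same chain.

1. Select about five families that are expressed or drug-inducible in these cells. This choice matters most, because a panel of close relatives could miss a distant decrease.
2. Align and cluster the copies of each family. Put primers in each cluster's most conserved stretch, and confirm that they cannot amplify HERV-H.
3. Run the panel alongside HERV-H for each siRNA, with and without decitabine. Include reactions lacking reverse transcriptase to reveal genomic DNA.
4. Divide each concentration by the geometric mean of the reference gene concentrations, then by the same ratio in matched non-targeting controls. This remaining fraction is the digital counterpart of 2^(−ΔΔCt).
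5. Calculate confidence intervals across independent transfections. A family is spared only if its interval rules out a decrease large enough to matter.

If other families decline, report that targeting HERV-H reduced several families and weakened IFIT1 induction. HERV-H might initiate the change while contributing little of the stimulatory RNA. If they hold steady, claim specificity within the panel.

To examine double-stranded RNA, immunoprecipitate it and measure each affected family against input. Use strand-specific reverse transcription too, since ordinary assays merge sense transcripts with antisense transcripts that may outnumber them.

Evidence for cross-family decreases is narrow and comes from hairpins. Feedback is unproven, and off-target silencing remains possible. One unvalidated check is to block interferon or NF-κB signaling in control cells and restore it in knockdown cells. Feedback predicts that the other families will fall and rise, respectively.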